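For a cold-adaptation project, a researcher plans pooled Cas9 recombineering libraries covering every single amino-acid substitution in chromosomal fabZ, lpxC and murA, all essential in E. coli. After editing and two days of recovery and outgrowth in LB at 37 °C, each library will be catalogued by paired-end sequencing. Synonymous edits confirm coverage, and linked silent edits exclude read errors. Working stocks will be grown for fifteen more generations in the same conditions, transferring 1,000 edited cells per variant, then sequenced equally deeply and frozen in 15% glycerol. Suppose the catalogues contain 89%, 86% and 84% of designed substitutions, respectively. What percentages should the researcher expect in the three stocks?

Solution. Start with what a catalogue entry establishes. A substitution counts as present when enough reads carry it, which shows that the edited DNA was in the sample. It does not show that the cell could divide. The linked silent edits prove that the edit is real, and the synonymous controls demonstrate coverage, but neither tests protein function.

Next consider sampling losses. With 1,000 edited cells transferred per variant, even a variant at a hundredth of average abundance contributes about ten cells, so the bottleneck removes very little. Sequencing depth is unchanged, and freezing follows sequencing, so neither explains a systematic drop.

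The deciding question is whether two days of recovery already removed the inactive alleles. If so, the percentages would barely move. However, two days need not mean many doublings, since cultures saturate. Newly edited cells also inherit working enzyme and may divide before arresting, after which their DNA remains amplifiable. A lethal allele can thus be heavily depleted and still score as present. The catalogues lack only 11 to 16% of designs, including editing failures, whereas conserved enzymes commonly lose function with something like a fifth to two fifths of substitutions, through damage to the core, active site or subunit interfaces. Some catalogued variants are therefore probably already dying out.

Now apply fifteen generations, an expansion of about 33,000-fold. A nondividing variant that had 100 reads would be expected to give 0.003. One growing at half the normal rate falls about 180-fold and will often be missed, while one growing 10% slower falls only threefold and usually remains. Keeping the medium and temperature constant does not suspend this selection.

The researcher should expect all three stocks to fall below their catalogues, to roughly 70% for fabZ, 65% for lpxC and 65% for murA. The decline is likely, but these figures are judgements, uncertain by at least ten points, because the catalogue percentages cannot reveal how many nonviable variants each contains.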